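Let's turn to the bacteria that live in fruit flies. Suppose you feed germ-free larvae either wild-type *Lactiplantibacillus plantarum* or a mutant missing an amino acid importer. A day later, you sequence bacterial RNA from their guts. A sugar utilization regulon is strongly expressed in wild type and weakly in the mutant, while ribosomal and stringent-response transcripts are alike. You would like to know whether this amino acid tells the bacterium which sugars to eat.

A gap like this arises when bacteria enter a new environment and one strain turns on a set of genes while the other does not. Perhaps the second strain is missing a particular signal. Or perhaps it has lost the capacity to turn genes on, and you notice the loss in whichever genes the gut happens to call for.

You'll object that the ribosomal and stringent-response transcripts look fine. But an uptake mutant inside host cells can match wild type on both and still be broadly unable to induce genes. Whether that happens in a fly is an open question, so you test it.

Give both strains an inducible fluorescent reporter that has nothing to do with sugars or amino acids, and make sure it works in culture. Now comes the part to underline. You induce it inside the larva, and you do so at two times, shortly after feeding and at the one-day mark when you took RNA. A mutant can perform perfectly in broth, and on arrival, and still fail later.

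Use separate larvae for each time, with a vehicle group beside every induced group. Allow the same induction period throughout. Dissect the guts, stain all the bacteria, and divide the number showing the reporter by the number stained. Your benchmark is wild type at that same time, which may be far below one hundred percent. Plate some parallel guts as well, because a dead cell is also a dark cell.

How do you read it? If wild type stays dark, or the mutant never lights up, troubleshoot before concluding anything. If both start out responsive and only the mutant stops, treat its defect as general. And if both still respond after a day, go and investigate the sugar regulon's control and the conditions each strain meets in the gut.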